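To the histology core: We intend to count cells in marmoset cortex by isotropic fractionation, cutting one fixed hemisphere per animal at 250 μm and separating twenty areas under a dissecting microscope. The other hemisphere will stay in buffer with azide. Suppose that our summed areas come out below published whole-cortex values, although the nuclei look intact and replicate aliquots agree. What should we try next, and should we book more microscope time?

Before booking anything, consider how much subdivision happens ahead of the measurement. When a specimen becomes hundreds of fragments, a minute amount can go astray with each, and no care taken in measuring the remainder will reveal it.

Your aliquots would all be drawn after the cortex had been sliced, pared and transferred. More microscopy could therefore give you a very precise underestimate, which you might mistake for a real disagreement with the literature.

For marmoset this is only a suspicion. It comes from fixed mouse cortex, where sectioning and microdissection can cost 25-30% of the count without any washing or visible loss, probably in many small instalments. Please don't borrow the mouse correction of roughly 1.4 for a brain this much larger.

Send us the stored hemispheres, unsectioned. We would remove each cortex whole, following your outer limits and your rule for white matter, and count it. If handling explains the gap, those totals should exceed your sums and lie closer to published counts that use the same anatomical definition. In that case, calculate intact total over regional sum for each animal, check that the ratios are similar, and scale that animal's areas by its ratio before averaging. Report both raw and scaled values, noting that scaling cannot repair losses that favour particular areas.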